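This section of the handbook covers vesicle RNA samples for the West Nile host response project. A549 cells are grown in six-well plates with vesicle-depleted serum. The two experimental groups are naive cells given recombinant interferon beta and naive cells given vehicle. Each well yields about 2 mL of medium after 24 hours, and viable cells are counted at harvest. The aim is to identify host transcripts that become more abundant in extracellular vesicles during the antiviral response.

Use standard precipitation for these samples. Extra treatment is called for when cultures are shedding a flavivirus, because virions then join the pellet and add RNA to the infected group alone. For such medium, RNase A is added, the sample is heated at 56°C to expose virion RNA to the enzyme, and denatured protein is spun out. Here the antiviral state comes from a cytokine, and neither group has been infected. There are no virions to clear, so that treatment would put cargo at risk needlessly.

1. Collect the same volume from each well and record its viability. Dying cells shed debris that can alter the RNA profile.
2. Include a blank of fresh complete medium. Even depleted serum contributes some RNA, and the blank identifies it.
3. Centrifuge for 15 minutes at 3,000 × g and 4°C, then transfer the supernatant. A few stray cells can hold more RNA than all the vesicles in the tube.
4. Add 0.2 mL of ExoQuick-TC per millilitre, invert to mix, and refrigerate overnight. Keeping the ratio and time constant makes recovery comparable between wells.
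5. Centrifuge for 30 minutes at 1,500 × g, aspirate, and spin for another 5 minutes to remove the last drops. Leftover medium dilutes the lysis reagent and carries RNA of its own.
6. Set aside a parallel pellet for CD9, CD63 and Hsp70 blots and electron microscopy. These confirm that vesicles were recovered.
7. Dissolve the sample pellets immediately in denaturing lysis reagent and purify the RNA. Prompt denaturation stops nucleases from attacking the released cargo.
8. Build libraries with both groups represented in each batch. This separates the interferon response from batch variation.

Record the results as RNA from precipitated extracellular material enriched in vesicles, because the polymer also collects some protein complexes.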